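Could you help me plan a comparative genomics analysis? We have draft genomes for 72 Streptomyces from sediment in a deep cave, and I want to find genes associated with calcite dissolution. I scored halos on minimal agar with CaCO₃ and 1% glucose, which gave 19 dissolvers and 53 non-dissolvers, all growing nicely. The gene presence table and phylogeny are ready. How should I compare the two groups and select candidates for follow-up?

Secure the labels first, because many of your 53 negatives may be dissolvers. Glucose can shut down clearing by cave Streptomyces on minimal agar, despite stimulating it on dilute nutrient agar. Your present comparison could pick out genes for clearing in the presence of sugar while missing those for dissolution generally.

1. Replate all 72 on your minimal base with 2 g/l CaCO₃ and no added sugar. In parallel, use that medium with 5 g/l glucose. Run uninoculated controls and read growth and halos separately after four weeks at 28°C.
2. Tally strains positive only without glucose against those positive only with it. Support for this effect is slim, so rely on your own tally and apply no borrowed correction.
3. Define dissolvers as strains clearing any of these media. Label the remainder "not detected on the media tested".
4. Test gene associations against these labels, accounting for phylogeny and multiple testing. Treat suppression by glucose as a separate trait.

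If few negatives remain, your original comparison will have little power, and the response to glucose may be the better trait to pursue.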